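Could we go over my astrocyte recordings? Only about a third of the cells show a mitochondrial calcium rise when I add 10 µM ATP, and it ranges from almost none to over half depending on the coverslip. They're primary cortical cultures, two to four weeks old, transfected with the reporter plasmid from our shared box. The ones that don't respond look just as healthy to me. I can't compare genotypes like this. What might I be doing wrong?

My first suspicion is that 10 µM ATP gives uneven cytosolic signals, and only the larger ones trigger mitochondrial uptake. To check, measure cytosolic calcium in the same cells with a spectrally compatible dye, applying 10 µM ATP and then 100 µM after a ten-minute wash.

- If cytosolic responses are patchy and 100 µM recruits more cells, fix dose and delivery. Use 100 µM with fast perfusion, and rest coverslips for 15 minutes after mounting, because handling releases ATP and desensitizes receptors.
- If they stay patchy, suspect the cultures, since purinergic responses vary with age and density. Use a narrow window, such as 14 to 18 days, with fixed plating density, serum lot and time since feeding. Check purity with GFAP and Iba1.
- If cytosolic responses are strong but mitochondria stay silent, suspect the reporter. Sequence that shared plasmid, which could be a low-affinity variant, and confirm mitochondrial localization and a response to 5 µM ionomycin. Mito-GCaMP6f or 4mtD3cpv would be good replacements.

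For the genotypes, run both on the same days and plot mitochondrial against cytosolic amplitude, including nonresponders, with independent cultures as your replicates. If that remains too variable, measure uptake in permeabilized cells at defined calcium concentrations, which bypasses the receptors altogether.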